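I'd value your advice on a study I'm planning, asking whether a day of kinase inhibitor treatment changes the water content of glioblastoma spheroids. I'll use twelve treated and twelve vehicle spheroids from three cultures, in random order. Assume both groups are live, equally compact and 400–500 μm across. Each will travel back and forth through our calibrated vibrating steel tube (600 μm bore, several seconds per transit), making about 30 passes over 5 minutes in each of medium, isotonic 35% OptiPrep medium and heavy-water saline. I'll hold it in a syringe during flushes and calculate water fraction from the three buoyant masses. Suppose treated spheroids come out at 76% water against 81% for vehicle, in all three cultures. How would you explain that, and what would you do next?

A fall from 81% to 76% water means that the dry share of the volume rises from 19% to 24%, or by about a quarter. A 450 μm spheroid holds roughly 48 nl, so with density steps near 0.1 g/ml, the change corresponds to about 0.24 μg of buoyant mass. Random order and agreement across three cultures make drift an unlikely source.

One possible artefact is slower heavy-water exchange after treatment, because unexchanged water counts as dry matter. With a rough effective diffusion coefficient of 0.5 to 1 × 10⁻⁵ cm²/s, the exchange time constant is about 5 to 13 seconds, which is short against five minutes and is partly spent before the first reading. Producing the gap would require an extra 6% of the water to remain unexchanged on average throughout the run. Exchange would have to slow severalfold, which is unlikely in live spheroids of similar size and packing, and it would show as drift across the passes.

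Another possibility is greater OptiPrep entry into treated spheroids, which would reduce their apparent total volume. However, it would have to occupy an extra fifth or so of the spheroid. That implies extensive membrane damage or much looser packing, neither of which fits live, equally compact groups.

The best explanation is a real treatment-induced fall in water fraction of about five points. It could reflect loss of ions and osmolytes with water following, or accumulation of dry material without matching swelling. The next step is to compare absolute water volume, dry volume and dry mass, ideally in the same spheroids before and after treatment and relative to cell number. Pure water loss predicts about 21% less total volume at unchanged dry mass, whereas accumulation predicts more dry mass per cell. A time course, washout and structurally unrelated inhibitor of the same kinase would then test speed, reversibility and target specificity.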